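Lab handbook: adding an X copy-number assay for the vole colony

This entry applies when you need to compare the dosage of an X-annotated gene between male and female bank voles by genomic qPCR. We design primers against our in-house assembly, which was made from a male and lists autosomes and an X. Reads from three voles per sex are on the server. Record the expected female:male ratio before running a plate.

1. Normalise each vole's depth to its autosomes, so that libraries are comparable. Keep zeros, since absence in females is informative.
2. Plot female/male depth in windows genome-wide, because megabases of Y can hide under X or autosomal labels.
3. Record the local ratio in preference to annotation or mouse boundaries. About 2 indicates X-specific sequence, about 1 pseudoautosomal or autosomal, and below about 0.3 candidate Y.
4. Confirm candidates by male-specific PCR and drop them from X comparisons, because females lack them.
5. Pilot the remaining assays in both sexes, because the cutoff misses some Y.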